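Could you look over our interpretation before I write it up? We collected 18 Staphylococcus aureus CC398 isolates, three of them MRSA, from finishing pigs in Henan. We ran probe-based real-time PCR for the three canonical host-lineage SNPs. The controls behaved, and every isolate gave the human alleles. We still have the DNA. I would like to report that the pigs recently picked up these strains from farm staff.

Your pigs are in China, where a separate animal-adapted CC398 clade, including pig MRSA, types as human. Your PCR only excludes the classic livestock lineage of Europe and North America, so it cannot implicate staff.

Sequence the DNA and build a recombination-masked core-genome tree with international references and Chinese animal and human genomes, including methicillin-susceptible ones. Call isolates regional livestock if they cluster, with good support, among Chinese animal isolates and lack a complete immune evasion cluster (scn, chp, sak). Look for tet(L), rather than tet(M), as supporting evidence.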